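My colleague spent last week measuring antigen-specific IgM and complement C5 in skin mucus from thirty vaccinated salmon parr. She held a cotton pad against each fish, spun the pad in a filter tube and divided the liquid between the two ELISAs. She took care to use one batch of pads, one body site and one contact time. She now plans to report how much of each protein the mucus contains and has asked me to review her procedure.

Reported as they stand, both concentrations could be too low, and weak positives could appear negative. Cotton can retain both proteins, and careful standardisation merely repeats that loss. For salmon, wipes are the better first candidate for specific IgM and gauze for C5, although each loses the other protein and few products have been checked. She should divide scraped mucus equally among spin filters containing each material and one containing none. After assaying both targets, she should divide each concentration by its no-absorbent value, then resample using whichever material consistently recovers each protein best.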